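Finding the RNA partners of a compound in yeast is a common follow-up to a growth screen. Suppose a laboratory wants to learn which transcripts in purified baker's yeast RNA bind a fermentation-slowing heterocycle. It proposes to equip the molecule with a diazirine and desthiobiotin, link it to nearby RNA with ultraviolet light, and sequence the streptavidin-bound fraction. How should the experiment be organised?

The first decision is when to attach the tag. With Ribocil probes in purified *E. coli* RNA, preinstalled desthiobiotin can capture substantial unrelated RNA despite normal target competition, and sequencing can miss the target. Tagging after crosslinking, as a complete workflow, improves RT-qPCR selectivity there two- to threefold. For another ligand in yeast RNA, the background is a risk to check, and the size of any gain must be measured.

Start with a diazirine-alkyne probe and an equally concentrated ligand-free analogue. Incubate each with refolded RNA in darkness, crosslink at 365 nm and precipitate. Click for one hour at 37 °C with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM sodium ascorbate. Precipitate once more and capture.

If a pretagged design is still under consideration, compare it with its ligand-free version and DMSO by RT-qPCR of two unrelated transcripts. Similar recovery by both compounds, far above DMSO, reveals ligand-independent capture. For the discovery run, use the alkyne pair and score enrichment over the ligand-free analogue.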